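Two rabbit cohorts given the same vaccine regimen can differ two- to threefold in antibody potency, even per microgram of antigen-specific IgG. The gap persists when the older sera are re-analyzed. Immunizing animals with only a new vaccine and using stored sera as the comparator therefore risks creating or hiding a difference between vaccines.

This holds for a viral-vectored malaria vaccine, with potency measured as the specific IgG concentration that inhibits parasite growth by 50% in vitro (EC50). It rests on very little evidence, so neither the frequency nor the upper limit of such shifts is established. Protein vaccines, other antigens and other species are open cases, and need the same precaution.

The cause is unknown, but a change in how specific IgG is quantified doesn't account for it. Rabbit colonies may differ in the antibodies they make, though vaccine lot, variation between growth-assay runs or chance could also explain the gap. Don't count on matching breed and facility to prevent it.

Immunize a fresh comparator group, on its original regimen, in the same study as the new vaccine. Randomize one batch of animals among the groups, including negative controls, with equal time from final dose to bleed. Choose group sizes from the between-animal spread of log EC50 and the smallest difference that matters to you.

Assay all samples together, balancing groups across plates. A workable way to quantify specific IgG is ELISA against one tag-free antigen, converted to mass using affinity-purified specific IgG. Titrate each animal's purified IgG in the growth assay, multiply each concentration by that animal's specific-to-total IgG ratio, and interpolate one EC50 per animal. Report a lower bound for any animal that never reaches 50% inhibition.

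Run individual archived samples through both assays as a separate group, never pooled with the fresh comparator. If they miss their original values, investigate the assays and storage. If they match, your measurement looks stable, but that doesn't make them a valid comparator. Comparing the archive with the fresh comparator tests for a shift between studies without identifying its cause, and small groups can miss one.

Archives remain useful for monitoring an assay or comparing groups originally immunized together. To judge a new vaccine, use only concurrent groups. Report the EC50 ratio with its confidence interval, since a nonsignificant difference doesn't establish equivalence. Compare specific IgG levels too, because similar potency per microgram can hide a much weaker response. If a fresh comparator is impossible, treat the comparison as exploratory.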